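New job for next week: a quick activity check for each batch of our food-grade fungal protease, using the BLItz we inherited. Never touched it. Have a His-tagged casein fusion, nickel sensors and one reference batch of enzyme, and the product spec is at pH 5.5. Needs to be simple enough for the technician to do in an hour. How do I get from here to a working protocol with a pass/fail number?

I would measure how fast each batch strips casein from the sensor, as a percentage of your reference. Run the digest in the 4 µL drop holder. His-tag binding to nickel weakens at pH 5.5, so in a tube the substrate leaches off and mimics cleavage. In a drop, net loss essentially stops, probably because released protein rebinds. This may not hold in every buffer, so first check that a buffer-only drop stays level for the full digest time. If it falls, biotinylate the substrate and use streptavidin sensors.

Soak sensors for 10 minutes. In advanced kinetics mode, run a 30 second baseline and load 10 to 25 µg/mL substrate at pH 7.4 for 120 seconds to about 1 nm. Wash for 60 seconds in a 250 µL tube of assay buffer, where some decline is normal, then for 30 seconds in a fresh drop to settle the trace. Replace that drop with enzyme and digest for 180 seconds, staying under five minutes to limit evaporation. Use 50 mM MES, pH 5.5, with 100 mM NaCl and 0.02% Tween 20, avoiding citrate and EDTA, which strip nickel. Use a fresh sensor each time.

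Try tenfold reference dilutions, then twofold, to find where the early slope (about 2 to 10 seconds) is proportional to dose and at least five times the blank. Divide blank-subtracted slopes by loading height, and check that boiled enzyme behaves like buffer.

The routine is one blank plus reference and batch in duplicate, about 45 minutes. Provisionally pass 80 to 120%, repeating if duplicates differ by over 15%. Confirm those limits against your spec over three days, including a 70% reference that must fail. Freeze single-use reference aliquots. If the BLItz proves too variable, azocasein is a simple fallback.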